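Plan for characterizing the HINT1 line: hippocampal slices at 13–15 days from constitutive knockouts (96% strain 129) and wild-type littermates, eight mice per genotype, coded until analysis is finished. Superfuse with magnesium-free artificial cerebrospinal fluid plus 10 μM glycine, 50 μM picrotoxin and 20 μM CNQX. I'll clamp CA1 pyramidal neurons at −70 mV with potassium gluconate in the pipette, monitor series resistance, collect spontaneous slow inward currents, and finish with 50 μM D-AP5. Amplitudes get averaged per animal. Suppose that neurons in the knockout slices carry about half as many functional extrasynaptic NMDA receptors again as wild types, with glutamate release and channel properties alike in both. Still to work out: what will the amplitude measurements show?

The amplitude of a slow inward current depends on the number of receptors reached by glutamate, their open probability, their conductance and the driving force. With release and channel properties alike, amplitude should scale with receptor number. Magnesium-free solution permits conduction at −70 mV, glycine supplies the co-agonist, and CNQX and picrotoxin remove competing currents. Any CNQX antagonism at the glycine site applies to both genotypes.

A constitutive knockout could alter currents through development or genetic background. Littermates largely control background, apart from DNA flanking the deletion. Developmental compensation remains possible, but it concerns why the receptors are more numerous. It limits claims that HINT1 acts directly in the recorded neuron without changing this prediction.

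Imperfect clamp could compress the difference. As a rough example, 200 pA through 15 MΩ gives a 3 mV error, and 300 pA gives 4.5 mV, both small against a driving force near 70 mV. Dendritic voltage escape with potassium gluconate adds some compression, especially for the largest events, but is unlikely to erase a 50% increase.

Detection thresholds can also narrow the gap, because previously invisible events become countable in knockouts. This would dominate only if most events lay near the noise, whereas slow inward currents commonly reach tens to hundreds of picoamperes.

The knockouts should therefore show larger mean amplitudes, approaching 1.5 times the wild-type value, so that 100 pA would become roughly 140–150 pA. Kinetics should be similar, detected frequency may rise slightly, and D-AP5 should abolish the events in both genotypes.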